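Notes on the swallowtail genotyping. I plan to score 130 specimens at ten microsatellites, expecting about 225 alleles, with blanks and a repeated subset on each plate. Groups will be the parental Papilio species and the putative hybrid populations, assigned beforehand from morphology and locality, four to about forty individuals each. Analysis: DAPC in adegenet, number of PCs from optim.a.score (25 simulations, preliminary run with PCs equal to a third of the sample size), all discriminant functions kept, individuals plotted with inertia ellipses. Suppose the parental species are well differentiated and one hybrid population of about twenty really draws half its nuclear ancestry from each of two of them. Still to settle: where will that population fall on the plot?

DAPC axes are linear combinations of allele counts. A population drawing half its ancestry from each parent has allele frequencies near the average of theirs, so its mean score should be near the average of their scores too.

Could choosing the number of PCs another way change this? Too few could lose the parental contrast, and too many could fit noise and exaggerate separation. However, well-differentiated species dominate the first few PCs, which any sensible criterion keeps, and the preliminary run caps the search at about 43, with the a-score penalising overfitting. Cross-validation might alter ellipse sizes and overlap, but the hybrids would stay intermediate, so optim.a.score is fine.

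Individuals will scatter because each carries a different mix of alleles at only ten loci, and drift since the population formed may offset it somewhat on other axes.

The population should plot roughly midway between its two parental species along the axis separating them, with its ellipse centred in the gap and some individuals leaning towards either parent.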